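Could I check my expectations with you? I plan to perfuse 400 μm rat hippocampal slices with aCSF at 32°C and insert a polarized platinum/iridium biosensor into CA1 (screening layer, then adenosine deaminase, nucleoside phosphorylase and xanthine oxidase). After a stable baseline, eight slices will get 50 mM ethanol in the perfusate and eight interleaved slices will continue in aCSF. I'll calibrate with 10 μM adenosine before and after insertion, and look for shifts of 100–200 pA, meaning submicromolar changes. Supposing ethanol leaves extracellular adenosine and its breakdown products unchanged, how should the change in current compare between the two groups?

With purines unchanged, the enzyme cascade makes no extra peroxide, so at first I'd expect the groups to match. But the electrode reports anything it can oxidise, and ethanol does oxidise on polarized platinum. Would the screening layer stop it? That layer rejects larger or charged molecules such as ascorbate while admitting peroxide, and small, neutral ethanol should get through fairly well.

Ethanol reacts sluggishly, but 50 mM is roughly 100,000 times the adenosine change you're seeking. Even a tiny relative response could reach 100–200 pA. Your aCSF slices never see ethanol, and adenosine calibrations wouldn't expose the effect, so neither accounts for it.

I'd apply 50 mM ethanol to the sensor without tissue to measure the offset. Then I'd record with a matched, screened, enzyme-free sensor alongside, checking that both respond similarly to ethanol before subtracting.

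So expect the ethanol group to show an extra current, most likely a rise that follows wash-in and could pass for adenosine release, while the controls show only drift.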